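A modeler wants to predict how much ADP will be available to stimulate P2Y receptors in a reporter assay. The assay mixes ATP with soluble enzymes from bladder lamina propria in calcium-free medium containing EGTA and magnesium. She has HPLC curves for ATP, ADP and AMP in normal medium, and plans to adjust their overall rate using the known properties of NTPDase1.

One shared rate adjustment could badly underestimate ADP exposure. Below saturation, let a, b and c be rate constants for ATP→ADP, ADP→AMP and direct ATP→AMP cleavage. Then

d[ATP]/dt = −(a + c)[ATP]

d[ADP]/dt = a[ATP] − b[ADP].

Despite NTPDase1's tolerance of either ion, EGTA with magnesium can raise a while driving b toward zero, trapping ADP. Meanwhile, c could keep AMP appearing.

Supplying ADP alone isolates b = −ln([ADP]/[ADP]₀)/t. Fix that value, then fit a and c from a separate ATP reaction. Evidence across laboratories is inconsistent, so measure all three in both media before predicting receptor stimulation.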